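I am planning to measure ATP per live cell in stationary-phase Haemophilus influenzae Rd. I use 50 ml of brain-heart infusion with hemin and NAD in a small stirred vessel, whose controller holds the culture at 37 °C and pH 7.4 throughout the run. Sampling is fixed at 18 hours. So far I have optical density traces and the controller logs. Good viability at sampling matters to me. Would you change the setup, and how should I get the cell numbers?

I would keep your settings. The concern with an 18-hour harvest arises in ordinary tubes and flasks, where H. influenzae acidifies the broth and then sits in it. There, starting as high as pH 9.0 can leave several times more living cells, probably because the added base absorbs the acid.

Your controller holds pH 7.4 all night, so the acid is neutralized as it appears. An alkaline start has no fall to compensate for, and a setpoint of 9.0 would impose sustained alkaline stress.

Calibrate the probe, add hemin to 10 µg/ml and NAD to 2 µg/ml just before inoculation, and keep the inoculum and aeration consistent. At 18 hours, withdraw one sample and split it. Extract ATP from one portion immediately, and plate serial dilutions of the other on chocolate agar.

Multiply the colony number by the dilution factor and divide by the plated volume in milliliters to obtain CFU/ml. Divide cellular ATP per milliliter by that figure, and repeat on three separate days to see how much it varies.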